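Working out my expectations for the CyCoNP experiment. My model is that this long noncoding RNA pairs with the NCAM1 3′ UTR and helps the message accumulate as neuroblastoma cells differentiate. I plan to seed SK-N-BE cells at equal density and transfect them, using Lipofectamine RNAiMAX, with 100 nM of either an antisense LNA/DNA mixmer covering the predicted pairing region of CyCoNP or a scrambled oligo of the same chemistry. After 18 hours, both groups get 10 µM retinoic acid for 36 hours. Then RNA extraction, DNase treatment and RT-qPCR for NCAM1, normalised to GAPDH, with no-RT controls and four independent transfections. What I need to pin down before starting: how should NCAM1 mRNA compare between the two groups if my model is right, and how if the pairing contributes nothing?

Let's put the numbers side by side, all rough. A millilitre of 100 nM oligo holds 6 × 10^13 molecules, or a few hundred million per cell. Even if only 0.01% reaches the cytosol, we have tens of thousands against perhaps tens to hundreds of CyCoNP copies. LNA oligos last for days, and one or two divisions in 54 hours won't exhaust that excess, even if retinoic acid induces CyCoNP.

Is the timing right? The blocker arrives 18 hours before induction, so it can occupy new CyCoNP as it appears. With an NCAM1 half-life plausibly of several hours to a day, 36 hours should let a difference develop, although pre-existing message will soften it.

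Could the oligo act some other way? Being antisense to CyCoNP's pairing region, it resembles the NCAM1 site and shouldn't bind that message. A mixmer without a long DNA gap also recruits RNase H poorly, so we expect blocking with little degradation. Measuring CyCoNP in the same RNA will confirm that. It might cover an overlapping protein or microRNA site, but nothing given makes that the likelier explanation.

So if your model is right, NCAM1 mRNA relative to GAPDH should be lower with the blocker than with the scrambled oligo, probably a partial reduction reflecting blunted accumulation. A 30 to 50% fall, for illustration, would be about 0.5 to 1 cycle. If pairing contributes nothing, the groups should be about equal, with both accumulating NCAM1 normally. The design distinguishes those outcomes as planned.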